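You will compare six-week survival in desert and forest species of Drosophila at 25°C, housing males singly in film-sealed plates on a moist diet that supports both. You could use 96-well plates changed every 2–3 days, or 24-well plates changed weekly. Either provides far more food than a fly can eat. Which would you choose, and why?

Model answer: Running out of food in small wells is no concern, since both options supply a surplus.

The real difficulty is that organisms from different habitats must share one environment, which will understate whichever finds it less congenial. Similarly, a solvent chosen to dissolve one light-driven catalyst can hasten a rival's breakdown and skew their ranking. A week-old well could act like that solvent, making the less tolerant species appear to age faster.

In Drosophila melanogaster, the main hazard seems to be condensation rather than drying. Strains that fail with weekly changes do better with changes every 2–3 days, whereas larger wells give no benefit and may harm older flies. Whether either species here is susceptible needs testing. Provisionally choose the frequently changed 96-well plates, and pilot both species for six weeks against weekly changes and vials, recording wet or stuck flies. Give both the interval that the more sensitive species needs.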